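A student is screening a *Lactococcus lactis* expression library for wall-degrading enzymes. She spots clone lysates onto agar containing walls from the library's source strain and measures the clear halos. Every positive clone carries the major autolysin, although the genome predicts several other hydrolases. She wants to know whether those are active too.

**Does a missing halo show that an enzyme is inactive?**

No. Clearing requires loss of wall material, and a densely cross-linked wall can probably survive a few cuts. Her plates favour strongly lytic enzymes.

**What should she put in the agar?**

She should use a less cross-linked mutant of the source strain, since another strain's walls may be even harder to digest. The model is *Enterococcus faecalis* lacking its three class A penicillin-binding proteins. After confirming a higher ratio of monomers to oligomers by muropeptide analysis, she should harvest exponential cells, wash them and autoclave them. She should then strip half with trichloroacetic acid, wash again and pour each half separately. Removing wall polymers abolishes some activities and boosts others.

**How can she tell whether it helped?**

She should spot the same lysates, including an empty-vector control, on identically prepared parental cells. This matters because the approach rests on one enzyme in zymogram gels and may not transfer to plates. New halos need confirmation with purified protein, and negative clones remain unresolved.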